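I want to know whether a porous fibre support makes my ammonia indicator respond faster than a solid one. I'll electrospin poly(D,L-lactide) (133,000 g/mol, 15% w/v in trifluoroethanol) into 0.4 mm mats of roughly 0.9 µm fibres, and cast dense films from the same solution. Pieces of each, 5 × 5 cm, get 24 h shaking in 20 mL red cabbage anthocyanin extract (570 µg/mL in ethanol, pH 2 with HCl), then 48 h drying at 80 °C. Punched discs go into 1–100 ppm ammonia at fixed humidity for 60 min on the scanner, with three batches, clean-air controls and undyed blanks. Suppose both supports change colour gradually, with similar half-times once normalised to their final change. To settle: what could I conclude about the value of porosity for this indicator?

Let's first ask whether we still have a porous support when the ammonia arrives. Soaking and oven drying suit materials such as cellulose paper, or semicrystalline polymers whose crystals hold the fibres in shape. Poly(D,L-lactide) is amorphous. It keeps its shape only while it is glassy, and its glass transition is roughly 50–55 °C.

Our mat first spends a day in ethanol, which plasticises the polymer and lets the stretched fibres relax, shrink and stick together. Then we hold it about 25–30 °C above its dry glass transition for two days. Is that long enough to close the pores? We can estimate the fusion time as viscosity times fibre radius divided by surface tension. With a rough viscosity of 10⁷–10⁸ Pa·s, a radius of 0.45 µm and a surface tension of 0.04 N/m, we get minutes to tens of minutes. We are allowing 48 hours, so extensive fusion is the expected outcome.

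Could the dye simply be clogging the pores? The whole bath contains only about 11 mg of anthocyanin, so that is minor beside polymer flow. We might also get similar half-times if ammonia delivery or neutralisation of residual acid limited both supports, but we could only assess that with an intact mat. Normalising the curves and running blanks won't reveal lost porosity.

So we could conclude nothing about the value of porosity, because we would most likely be comparing two largely dense films. We should expect the mat to emerge shrunken, stiffer and more translucent, and confirm this with cross-sectional SEM and thickness and density measurements before dyeing, after soaking and after drying. For a fair test, we can add the dye to the spinning and casting solution, or use a mostly aqueous bath, then dry under vacuum at room temperature. Once the finished mat is shown to be porous, we can compare half-times at matched dye and acid loading.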